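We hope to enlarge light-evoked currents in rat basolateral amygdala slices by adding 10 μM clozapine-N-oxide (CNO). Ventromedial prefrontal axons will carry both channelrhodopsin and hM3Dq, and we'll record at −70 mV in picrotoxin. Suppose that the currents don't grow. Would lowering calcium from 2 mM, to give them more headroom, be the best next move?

Adding headroom presumes that a receptor which excites whole neurons must also push their isolated endings upward. Yet release has its own regulation, and the same messenger can promote firing while restraining secretion.

Since your slices contain only the axons, you could mistake suppression for saturation, or discard declining recordings as rundown. These synapses do have high release probability, but a ceiling can't make a response smaller.

Terminal hM3Dq can, by about a third at this connection. The cause is unknown, the data are few, and experience differs among labs, so look for a decrease before changing calcium. Evoke currents of about 100 pA with paired pulses 50 ms apart, compare five stable baseline minutes with the final five in CNO, and test two-sided. Repeat in channelrhodopsin-only slices, which should stay flat. A falling first response with a rising paired-pulse ratio would point to reduced release, in which case choose and validate another way to strengthen the input.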